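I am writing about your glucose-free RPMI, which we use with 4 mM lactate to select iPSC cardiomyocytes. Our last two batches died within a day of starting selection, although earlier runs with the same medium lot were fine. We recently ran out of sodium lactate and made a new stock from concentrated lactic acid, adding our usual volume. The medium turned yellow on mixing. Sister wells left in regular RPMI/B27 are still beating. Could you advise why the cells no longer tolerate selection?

The most likely cause is that the new stock acidified your medium. Sodium lactate is close to neutral, whereas lactic acid needs neutralizing, and yellow phenol red indicates a pH below about 6.8. Your healthy sister wells and earlier success with this lot support that explanation.

Please also check the concentration. Concentrated lactic acid is about 11 to 12 M, compared with about 7 M for 60% sodium lactate syrup. RPMI's bicarbonate should largely buffer a true 4 mM addition, so a strong yellow suggests you also added more than intended. To confirm, check your dilution and measure the medium's pH after equilibration in the incubator. It should be 7.2 to 7.4.

The simplest fix is to discard that medium and make a sterile-filtered 1 M sodium L-lactate stock, adding 2 mL per 500 mL. Alternatively, dilute L-lactic acid, neutralize it with NaOH and make it up to 1 M. Recheck its pH the next day, as it can drift downward.

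Before committing another batch, test one spare well for 48 hours. Cardiomyocytes should survive, with other cells dying gradually over two to four days. If they still die at the correct pH and concentration, please send us the lot number and your recipe, and keep the remaining cells in RPMI/B27.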